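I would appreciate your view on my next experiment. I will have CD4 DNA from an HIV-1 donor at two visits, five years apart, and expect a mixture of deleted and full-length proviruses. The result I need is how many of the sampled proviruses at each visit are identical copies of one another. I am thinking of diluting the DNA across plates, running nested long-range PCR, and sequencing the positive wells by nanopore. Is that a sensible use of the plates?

Yes, use limiting dilution. The plates would be avoidable if you wanted a collection of distinct sequences and were diluting only to protect long proviruses from short ones. Tagged bulk DNA, amplified in four ten-cycle rounds with cleanups, retains long products well enough for that job.

You need to count identical copies, however. In the bulk method, pre-amplification gives one template several tags, and merging those duplicates also merges real copies. Separate wells preserve the information you want.

1. Titrate each visit's DNA to find a dilution at which fewer than about 30% of wells are positive, so that most positives start from one provirus.
2. Run your usual nested long-range PCR at that dilution, including no-template controls.
3. Barcode each positive well, sequence it, and build its consensus. Exclude wells containing mixed templates.
4. Group identical sequences, counting each well once.

Long-range PCR still favors short proviruses, so follow each sequence over time without treating short-to-long proportions as unbiased. Set up the titration plates for both visits.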